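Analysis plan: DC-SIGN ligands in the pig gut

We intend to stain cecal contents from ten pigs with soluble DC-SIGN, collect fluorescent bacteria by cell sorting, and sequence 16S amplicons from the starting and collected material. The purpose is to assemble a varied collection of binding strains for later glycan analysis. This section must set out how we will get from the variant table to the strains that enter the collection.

These tables come from two differently handled samples: an input in which rare organisms can go undetected, and a selected fraction that has passed through reagents and a sorter. In human feces sorted with MGL or langerin, some variants recur only after sorting, and matching strains can bind specifically even when they resemble contaminants. For pigs and DC-SIGN, losing such leads through the usual input filter is a risk that we will check.

1. We will calculate enrichment, as positive relative abundance divided by input relative abundance, only for variants detected in the input. The others have no measured denominator.
2. Those others will go on an unscored list if they recur in positive fractions across animals, whatever their reported habitat.
3. We will sequence equal event numbers from the positive and negative gates of one stained sample, plus a no-sample blank carried through staining and sorting. Variants concentrated in the positive gate get priority. Similar levels in both gates mean that recurrence is no evidence of binding. Detection in the blank points to an outside source but leaves binding open.
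4. For each chosen variant, scored or unscored, we will grow every matching species in pure culture, since a binder and a non-binder can share a variant.
5. Starting from the conditions for MGL and langerin, we will stain at 25 µg/mL and across 0–50 µg/mL lectin in buffer with 2 mM CaCl₂, and read by flow cytometry.
6. We will require blocking by mannan and, separately, by 10 mM EGTA. We will first try 20 µg/mL mannan, checking that dose on a known DC-SIGN binder.
7. Variants and strains will be reported separately. A match does not place a species in the sort, and a negative culture does not exclude binding by the sorted cells, as glycans can vary with strain and growth.

Strains that stain and pass both blocking tests will enter the collection.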